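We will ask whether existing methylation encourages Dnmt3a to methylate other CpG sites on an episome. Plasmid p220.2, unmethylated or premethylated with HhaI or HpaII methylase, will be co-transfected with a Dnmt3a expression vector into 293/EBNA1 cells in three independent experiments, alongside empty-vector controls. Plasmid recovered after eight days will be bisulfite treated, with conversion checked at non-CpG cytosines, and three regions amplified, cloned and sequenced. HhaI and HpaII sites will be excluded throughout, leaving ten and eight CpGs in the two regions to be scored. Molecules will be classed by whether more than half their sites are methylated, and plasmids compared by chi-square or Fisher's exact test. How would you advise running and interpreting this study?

The premethylation step could mimic stimulation if the bacterial methylases marked the cytosines being scored. Both enzymes are highly sequence specific, however, and their sites are excluded. Maintenance methylation will mainly copy those same sites, while any off-target marking or spreading by host enzymes will appear in the matching empty-vector controls.

Bacterial propagation and bisulfite treatment also interact. Plasmid from ordinary E. coli carries Dcm methylation at CCWGG, and Dnmt3a can methylate some non-CpG cytosines, so both can resemble failed conversion. Rejecting every clone with one retained cytosine could discard the molecules most exposed to Dnmt3a. These marks should be sparse, though, and a filter that ignores Dcm sites and tolerates isolated retained cytosines will still identify poorly converted molecules.

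The cut-off requires at least six of ten or five of eight sites. It could determine significance if many molecules lay near that boundary, or conceal an increase occurring entirely below it. Applied equally and fixed beforehand, however, it does not create a difference between identical distributions, and a substantial shift should survive moving it by one site. The sequences already provide that check.

The study can proceed as designed. Premethylation should be confirmed by resistance to HhaI or HpaII digestion, each region analysed separately, and Fisher's test used for small expected counts, with per-molecule distributions shown alongside. A greater highly methylated fraction on premethylated plasmids, consistent across the three transfections and unexplained by empty-vector background, would support stimulation of Dnmt3a-dependent methylation at other sites in cells, without establishing direct activation of the enzyme.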